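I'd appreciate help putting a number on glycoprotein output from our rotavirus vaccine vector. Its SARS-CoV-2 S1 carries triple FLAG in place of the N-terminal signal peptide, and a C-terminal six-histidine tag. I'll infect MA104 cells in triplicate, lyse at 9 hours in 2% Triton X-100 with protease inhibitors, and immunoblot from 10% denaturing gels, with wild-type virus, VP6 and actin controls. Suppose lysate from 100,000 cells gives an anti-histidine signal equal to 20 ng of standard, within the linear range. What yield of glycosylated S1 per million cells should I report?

The arithmetic gives me 20 ng per 100,000 cells, or 200 ng per million. But the antibody counts histidine tags whether or not the protein carries sugars, so I need to ask whether this S1 can be glycosylated at all.

The triple FLAG replaces the signal peptide. That peptide is what directs S1 into the endoplasmic reticulum, where N-linked glycans are added. FLAG is highly charged and cannot substitute for it, and S1 has no transmembrane segment to provide another way in. Rotavirus does bud through the ER, but that is no general import route for soluble cytosolic proteins. For the number to represent glycoprotein, most of the S1 would have to enter without a targeting signal, and I expect almost none to do so. It should remain in the cytosol, lacking its normal glycans and probably its proper disulfides. The wild-type, VP6 and actin controls would not reveal this.

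I also wonder how well the standard matches. Equal signal means roughly equal numbers of tags, so a standard of different molecular mass needs a correction, and tag context and transfer efficiency need not cancel. Misfolded S1 could also be lost in the pellet if the Triton lysate is cleared. These effects could shift the total severalfold, but they cannot make it glycosylated.

I would report about 200 ng of standard-equivalent, His-tagged S1 per million cells in the 9-hour lysate, presumed unglycosylated, with the expected yield of glycosylated S1 essentially zero. I predict a band at roughly 80 kDa, rather than the 110–120 kDa of glycosylated S1, that does not shift with PNGase F. To make the glycoprotein, restore an N-terminal signal peptide, put FLAG after its cleavage site, confirm a PNGase F shift, and measure the medium as well as the cells.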